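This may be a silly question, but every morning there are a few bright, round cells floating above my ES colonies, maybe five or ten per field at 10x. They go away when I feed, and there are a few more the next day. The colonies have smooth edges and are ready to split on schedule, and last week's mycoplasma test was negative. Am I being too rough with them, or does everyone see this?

Everyone sees this, and nothing you describe suggests that you're being too rough. Five or ten floaters per field at 10x is ordinary overnight turnover. ES cells divide quickly, and a small fraction die or get squeezed out of the colony each day. Once detached, they round up and look bright under phase contrast, then leave with the old medium. You may also see bright, round cells that stay attached after feeding, and many of those are simply dividing.

Smooth edges, growth on schedule and a negative mycoplasma test all point to a healthy culture. Rough handling usually shows up as heavy death and poor attachment the day after a split, followed by slow recovery. Even with good technique, expect more floaters on that first morning, and a few more again as the colonies get large.

Keep feeding daily and splitting as you are. There is no need for extra washes or for ROCK inhibitor in routine feeds. I would only change something if you saw one of the following.

1. If floaters rise sharply and the medium is yellow by morning, the culture is probably crowded, so split a day earlier or feed a larger volume.
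2. If few clumps attach after a split, pipette less and keep the pieces bigger, around 50 to 200 µm.
3. If colonies thin out, develop ragged edges or slow down over several days, try fresh medium and check the incubator's temperature and CO2.

It's handy to take a photograph before feeding on each day of one good passage. That gives you a record of what is normal for your line whenever you're unsure.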